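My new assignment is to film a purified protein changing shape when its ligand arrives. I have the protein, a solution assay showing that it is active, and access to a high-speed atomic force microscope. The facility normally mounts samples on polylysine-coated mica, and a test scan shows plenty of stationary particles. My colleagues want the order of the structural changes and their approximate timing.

Those stationary particles give me pause. A coating that stops drift may also hinder subunit motion or bind a negatively charged ligand, making healthy protein look slow. I need the loosest hold I can image with.

I'll begin with fresh, uncoated mica under 1 M KCl plus 10 mM Tris-HCl, pH 8.0, for 30 minutes. After switching to imaging buffer, I'll allow half an hour for adsorption and rinse lightly, keeping at least ten separate particles per field. I'll take a baseline at two frames a second and deliver ligand mid-scan, by calibrated uncaging if possible.

Movement is something I can handle afterward by locating, aligning and averaging about ten particles from each moment. I won't select for the expected shape or impose symmetry. I'll also check single particles, a mock trigger and washout.

This advice rests on P2X4, so I should compare surfaces myself with buffer and delivery matched. If the response lags far behind our solution assay, I'll question attachment before dose. If the protein detaches or needs lipids, I'll move to a supported bilayer.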